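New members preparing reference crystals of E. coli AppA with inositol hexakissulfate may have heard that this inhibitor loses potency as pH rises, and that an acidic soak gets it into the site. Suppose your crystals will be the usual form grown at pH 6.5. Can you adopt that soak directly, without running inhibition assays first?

Yes. It works for this pair, although the amounts are not necessarily optimal.

1. Prepare fresh 0.6 M glycine pH 3.0, 9 mM inhibitor, 20% PEG 3350 and 20% glycerol, omitting calcium acetate. Inhibition is some hundredfold stronger in pH 3.0 glycine than in pH 5.5 acetate, which likely explains why ordinary soaks fail.
2. Immerse crystals for 10–25 minutes at 16 °C to let the ligand enter.
3. Cryoprotect with 22% PEG 3350 and 30% glycerol, leaving buffer, pH and inhibitor unchanged to preserve binding. Then freeze and collect.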